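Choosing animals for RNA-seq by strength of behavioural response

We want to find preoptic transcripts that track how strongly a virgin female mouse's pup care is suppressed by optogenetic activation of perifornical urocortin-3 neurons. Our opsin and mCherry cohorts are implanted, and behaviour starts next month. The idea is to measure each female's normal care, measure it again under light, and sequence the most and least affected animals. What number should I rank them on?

Change the testing order before choosing a number. Measuring normal care first gives each female an unstimulated encounter, and even one can establish parenting that this stimulation no longer overrides. Susceptible mice would then look resistant, and you could end up sequencing extremes of noise.

1. Let no female meet pups beforehand, whether for familiarisation or screening. Do room and tether habituation without them.
2. Test everyone with the laser ON, then OFF, then ON, evenly spaced, for example daily. The mCherry mice receive matching light in the same order.
3. Offer two pups, one to four days old, across the home cage from the nest. Take them out five minutes after the first snout contact, or immediately upon a bite.
4. Measure fraction retrieved, fraction of time in the nest with pups, investigation bout length and retrieval latency. Retain non-retrievers as censored.
5. Establish a group-by-session interaction. Controls should improve, with the opsin deficit appearing chiefly in session three.
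6. For each of the two fractions, calculate d = OFF − second ON for every mouse.
7. Correct for practice with z = (d − mean control d) / s, where s is the pooled within-group standard deviation of d. Average the two z values and rank on that. Higher means more suppressed.

This score is sensible but unvalidated, and rests on one noisy contrast. Before paying for libraries, check that controls really improved, that scores spread more widely in opsin mice than in controls, and that they agree with latency changes. Make sure they do not simply follow locomotion, viral expression or fibre placement. Compare the groups during OFF too, because persisting suppression would compress the scores.

The ranking mixes acute and cumulative stimulation effects. Evidence for the order effect is also sparse, so try both orders in separate females if you can spare them.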